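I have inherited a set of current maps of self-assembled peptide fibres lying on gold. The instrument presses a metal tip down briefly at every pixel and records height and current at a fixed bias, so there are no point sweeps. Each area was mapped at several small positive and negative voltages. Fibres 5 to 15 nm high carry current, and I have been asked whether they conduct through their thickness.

My first thought is that these fibres are too thick to tunnel through. But mapping still puts a tip just above a conductor, and leakage can masquerade as conduction out to something like 20 nm. Neither drying nor matching repeat scans would exclude it. The reach is inconsistent from lab to lab and sometimes only a few nanometres, so I need this instrument's own figure.

I will map vaterite and gold particles on the same substrate, with the same tip type, force and timing, covering the fibres' heights and higher. After aligning the maps, I can fit current against voltage near zero to get G at each location. For height, I need z at contact minus z on bare substrate, because a soft fibre may flatten under load.

Then I will plot G against height for all three materials. Only fibre points above where vaterite fades into noise, with gold still high, are interpretable.

If there are none, I will write that the current is indistinguishable from leakage and look for thicker, continuous material. Loose tangles will not do, since poor contacts could hide conduction.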